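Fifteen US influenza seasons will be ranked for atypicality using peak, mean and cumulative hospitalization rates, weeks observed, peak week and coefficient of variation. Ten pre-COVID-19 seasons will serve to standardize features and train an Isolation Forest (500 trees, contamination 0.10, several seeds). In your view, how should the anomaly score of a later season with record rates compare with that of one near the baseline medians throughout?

An Isolation Forest scores a season by how few random splits are needed to reach its leaf. A season near the baseline medians usually stays with the larger group at each split and travels deep into the tree. A season with record peak, mean and cumulative rates takes the outer branch whenever one of those three features is chosen, so it tends to finish early.

The main concern is that the forest cannot extrapolate. Every threshold lies within the range of the ten training seasons, so a rate just above the baseline maximum follows the same branches as one twice as high. This limits the score, and the record season may roughly tie with the most severe baseline season. To erase the contrast with a median season, however, the edge of the baseline would have to be as hard to isolate as its center. That would require something like a tight cluster of seasons at the maximum, whereas influenza severity is spread out, with few very severe years.

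The three rate features are also correlated, which gives severity extra weight relative to timing. That could affect comparisons with an unusually early or late season, but here it reinforces the expected order. The contamination setting only moves the flagging threshold.

The record season should therefore score as clearly more anomalous than the near-median season, consistently across seeds. This means a higher conventional anomaly score, or a lower value from scikit-learn's score_samples or decision_function. The gap will not measure how far the record was exceeded, so the standardized rates should be reported alongside it.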